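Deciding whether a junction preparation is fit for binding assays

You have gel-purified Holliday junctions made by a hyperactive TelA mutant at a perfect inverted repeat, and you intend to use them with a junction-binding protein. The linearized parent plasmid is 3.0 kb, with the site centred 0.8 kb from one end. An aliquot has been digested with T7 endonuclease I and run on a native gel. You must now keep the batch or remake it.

The usual test passes a batch when the slow band turns into full-length linear DNA, but that rule can discard good material. It assumes cleavage of two strands, whereas these junctions mainly separate into individual arms, as if all four were cut. Gel purification and a short digest do not prevent this.

1. Look first for 2.2 and 0.8 kb, the distances from the site to the ends. The smaller band is normally fainter.
2. Regard 3.0, 4.4 and 1.6 kb as secondary two-arm products, and do not fail a batch because they are weak.
3. Run an untreated aliquot. Arms already present could be carryover from ordinary telomere resolution.
4. Digest unreacted linear plasmid, which should stay intact.
5. If both controls are clean and the slow band converts to arms, accept the batch as consistent with junction DNA.

Rebuilding the site with an asymmetric centre will not reliably restore the textbook pattern. This guidance comes from qualitative work on one resolvase system, with overdigestion not excluded, so titrate the nuclease if in doubt. Keep the usual test for ordinary asymmetric junctions unrelated to inverted repeats.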